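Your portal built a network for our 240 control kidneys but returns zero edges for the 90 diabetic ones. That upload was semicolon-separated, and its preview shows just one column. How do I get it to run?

The portal is almost certainly reading each semicolon-separated row as a single value, leaving it no variables to connect. Converting the file to match your control upload should fix it.

1. Open both files in a text editor and see whether the control file uses commas or tabs. Also check the diabetic file for decimal commas, such as 3,14, which often accompany semicolons.
2. Import the diabetic file into Excel using Data, then From Text/CSV, with semicolon as the delimiter and a locale matching its decimals. Keep identifiers as text so that gene names don't become dates.
3. Save a copy with the control file's delimiter, orientation and header layout, using decimal points. Check it in the text editor, because some regional settings make Excel write semicolons again.
4. Upload it and confirm that the preview shows 90 samples and the expected variables, then run with the control settings.

If the preview is right but you still get no edges, look for text in numeric columns, missing values and constant variables. If those are clean, run a random 90 of the controls. An almost empty network there suggests the threshold is too strict for that sample size.

When comparing groups, remember that 240 samples will usually yield more edges than 90. If these are causal networks, compare how often each edge appears across resamples. For diabetic-only edges, bootstrap the diabetics and repeatedly subsample 90 controls. For control-only edges, bootstrap both at full size, since subsampling usually loses more signal than it removes bias.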